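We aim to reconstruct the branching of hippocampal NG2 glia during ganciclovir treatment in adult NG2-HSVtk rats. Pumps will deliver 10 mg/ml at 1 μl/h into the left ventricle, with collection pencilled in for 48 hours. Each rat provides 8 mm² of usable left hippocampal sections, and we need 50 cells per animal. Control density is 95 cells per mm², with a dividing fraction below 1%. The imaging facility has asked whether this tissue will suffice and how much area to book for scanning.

Collection will move to 24 hours or earlier, because almost no cells are expected to remain at 48 hours.

A budget based on resting division would promise hundreds of cells per rat. However, NG2 glia respond to neighboring deaths by dividing, and so become vulnerable to the drug themselves. This response appears to reach virtually the whole population within two days. Even a seemingly cautious allowance of 30% survival would wrongly approve the original schedule.

1. **We will establish the dose.** Concentration × flow × 24 gives 240 μg daily. At this dose we assume about 15% survival after one day and under 1% after two.
2. **We will estimate yield as control density × surviving fraction × area.** At 48 hours, this is less than 95 × 0.01 × 8, or fewer than eight cells. At 24 hours, it is 95 × 0.15 × 8, or roughly 110.
3. **We will book the full 8 mm².** Fifty cells would require about 3.5 mm² on average at 24 hours, but survival at that time varies widely between animals.
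4. **We will pilot collections at 12 and 24 hours.** These expectations rest on one rat line, and other laboratories' results are mixed. Our own counts will fix the final time.
5. **We will confirm cell identity.** Only cells with both NG2 and Olig2 will be traced, which excludes pericytes and debris. Olig2-positive, NG2-negative cells will be counted to detect marker loss. The less depleted right hemisphere will be analyzed separately.
6. **We will check mechanism and specificity.** BrdU during infusion will test recruitment. Drug-treated wild types, pericyte coverage and barrier leakage will reveal unintended effects.

Inflammation is expected within the first day and extensive neuronal loss by the second, so branching will be interpreted as that of surviving cells in injured tissue.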